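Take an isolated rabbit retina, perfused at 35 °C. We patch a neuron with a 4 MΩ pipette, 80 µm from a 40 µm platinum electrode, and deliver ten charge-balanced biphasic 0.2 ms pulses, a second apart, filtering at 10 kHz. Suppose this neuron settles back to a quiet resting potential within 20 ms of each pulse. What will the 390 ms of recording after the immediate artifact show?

With the neuron back at rest within 20 ms, any later signal would have to come from the equipment, so the question is whether the stimulus can disturb it for that long.

One possibility is ringing in the pipette, amplifier or filter. A 10 kHz filter settles in a fraction of a millisecond. A 4 MΩ pipette with a few picofarads of stray capacitance has a time constant of roughly tens of microseconds. Oscillation lasting hundreds of milliseconds would need a decay about a thousand times slower than either, or feedback on the verge of instability. Badly overcompensated capacitance can do the latter, but it would be obvious during setup, and nothing here suggests it.

The other possibility is residual polarisation of the platinum, or recovery from amplifier saturation, since your pipette is only 80 µm away. The immediate artifact may well be large. However, the second phase withdraws nearly all the charge delivered by the first, and any remainder should give a small, smooth tail, mostly over within milliseconds. A second between pulses leaves little scope for accumulation.

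You should therefore see an essentially flat trace at the resting potential, with ordinary recording noise. Any spike or depolarisation outlasting the artifact will be confined to the very beginning, ending within 20 ms of the pulse. The remaining 370 ms or more should look like the prestimulus baseline in all ten sweeps, without sustained oscillations or late responses.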